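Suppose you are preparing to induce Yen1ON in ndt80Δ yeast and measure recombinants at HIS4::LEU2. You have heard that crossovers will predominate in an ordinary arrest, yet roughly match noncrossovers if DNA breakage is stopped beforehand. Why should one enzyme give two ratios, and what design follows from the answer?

Noncrossovers rise here even without induction, because the arrest permits new breaks. Thus:

Observed gain = background + induced products of stored junctions + induced changes dependent on new breaks.

Subtracting an uninduced control removes only the first term. The third creates the skew, though how is unsettled; Yen1ON might cut young intermediates otherwise destined to become noncrossovers.

Stopping breakage largely removes both terms. So, when uninduced products rise, let junctions form, stop breaks using REC104-FRB anchor-away and rapamycin, then induce. Compare against continued breakage, keeping uninduced controls for each.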